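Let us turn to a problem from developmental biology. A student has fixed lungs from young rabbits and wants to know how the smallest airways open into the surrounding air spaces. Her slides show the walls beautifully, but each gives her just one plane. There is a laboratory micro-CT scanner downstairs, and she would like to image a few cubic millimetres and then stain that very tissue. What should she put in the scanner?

She should begin with unstained tissue in ordinary paraffin. A quick scan of a whole block will probably disappoint her, because the signal is faint. So she punches a narrow core, scans for hours, corrects drift to limit blurring, and applies phase retrieval to lift contrast above noise. Together, these measures can reveal fine lung structure.

Will they work downstairs? Laboratories disagree, so she sections that core, stains it and checks that the same walls appear in both images. If they do, she carries on.

Now suppose contrast is too poor, as can happen with liver. The fallback is to fill the spaces with air. She acidifies fixed tissue with acetic acid, washes in buffered saline and ultrapure water, dehydrates in ethanol, snap-freezes and freeze-dries. After scanning it dry, she rehydrates and embeds it for H&E and antibodies.

Remember the cost. Liver largely keeps its architecture but can end up at two-thirds of its length. Even that evidence is slim, so for lung she must check shrinkage and staining against a routinely processed neighbour.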